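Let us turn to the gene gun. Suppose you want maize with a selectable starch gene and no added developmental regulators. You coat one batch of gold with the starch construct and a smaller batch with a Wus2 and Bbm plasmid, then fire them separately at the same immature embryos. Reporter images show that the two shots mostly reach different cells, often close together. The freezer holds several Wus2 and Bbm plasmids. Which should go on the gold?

Most people would reach for the one with the best record, typically Axig1:Wus2 with PLTP:Bbm. But that record was earned with everything on one vector, where a cell only needs enough WUS protein for itself. Here, the cell you want has no Wus2 transgene. It depends on protein arriving from a neighbour, and the weak Axig1 promoter may supply too little to produce any plants.

So choose the plasmid with the strong PLTP promoter on Wus2 as well as Bbm. Select for the starch construct, screen regenerants by PCR, and keep those with the trait and marker but neither morphogene. Confirm independence from their insertion junctions, then divide independent events by embryos bombarded.

This reasoning comes from work with mixed Agrobacterium cultures, and its yields should not be assumed for a gun. Check it by trying both plasmids on one batch of embryos. If you see plenty of reporter spots and no trait-bearing shoots, look at Wus2 expression before you fire at more plates.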